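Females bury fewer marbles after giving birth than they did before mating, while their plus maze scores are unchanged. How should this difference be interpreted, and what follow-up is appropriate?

I'd interpret this as reduced digging after birth, without evidence of a change in anxiety. Marble burying largely reflects spontaneous digging and often disagrees with the plus maze, so the results don't conflict. A before-and-after comparison also can't establish that motherhood is responsible.

These are the explanations I'd check, in order:

1. Their pups may have been in the test cage. Dams with their litters can bury almost nothing, in either a home or a new cage, so this alone could explain the drop. Test dams alone after a standard 30 minute separation, with the pups warm and out of earshot. If burying returns, the drop reflected pup presence. If they were already alone, they may have spent the session searching, so score digging and escape attempts on video.

2. Repeat testing or elapsed time may have lowered burying. Test age-matched virgins on the same schedule. A similar decline in them would point away from motherhood.

3. Dams may simply be less active. Check your existing maze records for distance and closed-arm entries, which is the quickest first step.

For the follow-up, I'd compare dams and virgins before mating, on one fixed day around a week postpartum, and two to three weeks after weaning, testing the group-by-time interaction. On the postpartum day, test dams both with and without pups in balanced order. About 12 to 15 per group is a reasonable start, refined using your current variance. Recovery after weaning would support a temporary effect of lactation or pup care.

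If anxiety is the main question, add a test they haven't experienced, such as the light-dark box, because prior plus maze exposure tends to reduce open-arm exploration and could mask a change. Burying during pup separation may not reflect baseline anxiety.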